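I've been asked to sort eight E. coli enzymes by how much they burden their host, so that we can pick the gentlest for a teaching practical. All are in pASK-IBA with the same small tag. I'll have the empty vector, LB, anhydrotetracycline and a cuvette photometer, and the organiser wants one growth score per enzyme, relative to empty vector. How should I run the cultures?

A relative score assumes that the yardstick is doing nothing. Whatever it does in the same direction as the samples gets removed from every answer. Microscopists meet this in worm embryos, where fluorescent dextran looks like a passive marker but, for reasons unknown, gathers around the division spindle. Dividing a protein's signal by it can cancel a real accumulation.

My yardstick will be cells carrying a plasmid and exposed to an inducer. If that combination slows them, the enzymes' costs could be obscured, and I might recommend a burdensome one as gentle.

Whether it does depends on timing, which I couldn't have deduced. Anhydrotetracycline present from inoculation can impair growth with an empty vector, by no established mechanism. Plasmid-free cells are unaffected, so testing the inducer on them would falsely reassure me.

I'll therefore grow three cultures per plasmid from OD600 0.05 to 0.5, then divide each between 0.2 µg/mL inducer and solvent. Each score will be the doublings lost to induction over two hours, compared with the empty vector's loss. That short window may miss mild burdens, which I'll tell the organiser. Before ranking anything, I'll check that the empty vector grows alike with and without inducer.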